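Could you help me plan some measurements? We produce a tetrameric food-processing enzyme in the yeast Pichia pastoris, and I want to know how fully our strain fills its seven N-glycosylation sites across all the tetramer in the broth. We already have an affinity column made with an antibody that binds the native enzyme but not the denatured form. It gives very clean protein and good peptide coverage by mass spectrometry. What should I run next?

The most important change is to take your estimate from enzyme purified by tag capture and size exclusion. Your antibody depends on shape and may favor well-glycosylated tetramers. Such selection can add 20 or more percentage points to occupancy, even far from the binding site. The evidence is slim and may not transfer to yeast enzymes, so this plan includes a check.

1. Run at least two independent fermentations with His-tagged enzyme.
2. Send part of each broth through your antibody column and part through nickel resin.
3. Collect the tetramer peak from the nickel eluate by size exclusion, since smaller assemblies also carry the tag. Confirm it by native gel, bearing in mind that misfolded tetramers can be the right size.
4. Process both preparations alike, dividing each site's glycosylated peptide signal by its glycosylated and unglycosylated total.
5. Look for individual sites where the purification gap exceeds the spread between fermentations.

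Use the nickel-derived values to describe the strain's secreted tetramer, and identify the purification beside each number. The antibody values remain appropriate for any enzyme you actually use from that column.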